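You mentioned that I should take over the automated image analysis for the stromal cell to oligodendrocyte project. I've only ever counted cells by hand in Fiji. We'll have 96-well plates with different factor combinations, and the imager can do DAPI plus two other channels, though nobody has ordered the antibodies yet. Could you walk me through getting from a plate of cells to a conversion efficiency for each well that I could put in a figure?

I'd use CellProfiler, which is free and needs no coding, and define efficiency as the percentage of nuclei belonging to small, branched cells positive for myelin-associated glycoprotein (MAG).

In rat adipose stromal cells, Sox10 alone induces the usual marker, O4, without full conversion, and untreated cells already carry CNPase, O1 and some MBP and MOG. MAG starts off absent and appears early. This isn't widely tested, so check it in your controls, especially with other starting cells.

Order mouse anti-MAG and rabbit anti-Sox10, with anti-mouse 488 and anti-rabbit 647 secondaries, provided your vectors don't fluoresce in those channels. Delivered Sox10 tracks transduction, so don't score it as conversion. Add O4 (mouse IgM) and an anti-IgM secondary for supporting evidence.

- Use black, clear-bottomed plates, fill the outer wells with PBS, and scatter three wells per combination. Include empty-vector, Sox10-only and secondary-only controls, plus real oligodendrocytes if available.
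- Fix parallel plates at four and six weeks, since converts only start appearing at three to four. Use 4% paraformaldehyde for ten minutes, permeabilise with 0.1% Triton and stain for MAG, Sox10 and DAPI. Stain O4 in unpermeabilised sibling wells, since detergent extracts its lipid antigen.
- Capture whole wells at 10x, as early colonies are sparse. Focus on DAPI, keep exposures constant and unsaturated, and export 16-bit TIFFs.
- In CellProfiler, extract well names with Metadata, correct the illumination, and find nuclei with IdentifyPrimaryObjects. If crowded nuclei merge, try StarDist in Fiji.
- Expand each nucleus by three to five pixels with IdentifySecondaryObjects, then use MeasureObjectIntensity and ExportToSpreadsheet. Staying near the nucleus limits signal from neighbours' processes.
- Call cells MAG-positive above roughly the 99.5th percentile of that plate's stained empty-vector cells, and keep those with small bodies and branches. Sum across fields, then divide by intact nuclei for each well.

Before running everything, count about ten fields by hand, blinded, and compare. Save outline overlays to check shape, because dead cells and flat cells can be bright. If there are too many to review, train a classifier in CellProfiler Analyst.

For the figure, average the replicate wells and plot one point per independent cell preparation, ideally at least three, against Sox10 alone. Show colony counts, Sox10 percentages and total cell counts alongside, since growth or death can change a percentage without changing conversion.

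Start with one control plate to titrate the antibodies and seeding density, as overgrown stromal cells are very hard to segment.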